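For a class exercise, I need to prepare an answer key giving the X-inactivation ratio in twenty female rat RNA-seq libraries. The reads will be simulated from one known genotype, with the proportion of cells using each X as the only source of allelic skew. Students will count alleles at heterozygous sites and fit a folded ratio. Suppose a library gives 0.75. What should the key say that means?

With archived rat samples, I would first fit two autosomes of about the X's size, because a few real libraries are imbalanced there too, and their X ratios can't be read as cell fractions. These reads, though, come from a single genotype with nothing but inactivation to tilt the alleles. Genome-wide imbalance is excluded by construction, so that screen has nothing to find. I'll fit the X at the known heterozygous sites and interpret it directly. The key will say that about three quarters of the simulated cells share one active X.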